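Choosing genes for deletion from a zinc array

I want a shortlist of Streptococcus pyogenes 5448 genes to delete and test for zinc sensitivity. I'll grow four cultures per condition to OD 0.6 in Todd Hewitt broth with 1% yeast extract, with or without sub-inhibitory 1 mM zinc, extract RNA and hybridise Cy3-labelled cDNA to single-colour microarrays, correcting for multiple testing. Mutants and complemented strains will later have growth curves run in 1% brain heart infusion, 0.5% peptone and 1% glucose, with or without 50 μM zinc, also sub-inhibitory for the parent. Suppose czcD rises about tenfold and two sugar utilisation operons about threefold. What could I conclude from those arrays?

The first consideration is whether the two sets of cultures differ in anything besides zinc. Sugar operons respond strongly to growth phase and glucose depletion, so a large difference in either could produce a threefold change. Here the broth and harvest density are matched and the dose is sub-inhibitory, making a large incidental difference unlikely. Zinc may itself disturb glycolysis or manganese uptake and thereby alter sugar regulation, but that would still be a real, indirect response to zinc. All samples carry Cy3 and each gene is compared on the same probes, so dye and probe effects should largely cancel.

The second consideration is the change from 1 mM zinc in one medium to 50 μM in another. Rich broth binds much of the added metal, so the twentyfold nominal difference says little about free zinc, and being sub-inhibitory in both does not make the exposures equal. This does not affect the array comparison, which lies entirely within one medium, and the mutants will have their own parent and complemented controls. It matters mainly for interpreting a negative growth result, especially because 1% glucose may repress alternative sugar operons and leave their deletion with little effect.

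Provided the changes survive the multiple-testing correction, the arrays would show that 1 mM zinc raises czcD transcripts about tenfold and those of the two sugar operons about threefold in strain 5448 at OD 0.6 in this broth. Induction of czcD, which encodes a zinc exporter, is good evidence that the cells sensed excess zinc, and the operons suggest an adjustment in carbon metabolism. All three belong on the shortlist, with czcD the likeliest to give a zinc-sensitive mutant. The arrays do not establish direct regulation or a requirement for zinc tolerance, and the planned deletions and complementation are the appropriate test of that requirement.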